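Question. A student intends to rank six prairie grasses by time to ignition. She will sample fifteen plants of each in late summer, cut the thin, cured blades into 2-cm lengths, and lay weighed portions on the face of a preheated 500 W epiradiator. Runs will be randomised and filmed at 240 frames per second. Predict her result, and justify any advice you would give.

Model answer. The design times a process under conditions that make it extremely fast. Every timed test has a shortest meaningful interval, set partly by how well its start can be defined. If all the subjects finish inside that interval, their differences cannot be recovered, however precise the clock.

Here the start is the laying down of a loose bundle, and thin blades touching the heater can catch fire before that movement is complete. Her delays should therefore crowd near zero. Any ranking would largely reflect handling, and a null result would wrongly suggest that the grasses are alike. Neither the fast camera nor the fifteen plants is likely to rescue it.

She should reduce the heating, because fine grass in contact with a 500 W disc can leave no delay to measure. Holding 0.2 g on 2-mm wire mesh 1 cm above the disc, at a measured 370–400 °C, extends delays to about 1–4 s. Before fixing the height, she should confirm on her own apparatus that the quickest material takes clearly longer than placement and that the slowest still flames.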